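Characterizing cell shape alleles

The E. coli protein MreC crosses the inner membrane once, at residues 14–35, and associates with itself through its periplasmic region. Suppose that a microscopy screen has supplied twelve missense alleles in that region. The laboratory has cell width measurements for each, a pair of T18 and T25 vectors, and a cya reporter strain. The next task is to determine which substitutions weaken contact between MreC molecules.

The decisive choice is the construct. Use residues 33–367 without a signal peptide, so that the periplasmic domain is deliberately made in the cytoplasm.

Full-length MreC seems more faithful because it preserves topology, and it is useful for detecting an interaction. However, it can remain strongly positive even with a damaged interface. The membrane may concentrate the fusions until the reporter saturates, or native partners may hold them together. The cause is unsettled.

**Construction.** The recommended fragment lacks the tail and essentially all of the anchor, but retains the membrane-proximal helices that may form the interface. Do not trim these away. Make N-terminal T18 and T25 fusions, with each allele in both. Prepare full-length versions for comparison and for testing membrane partners.

**Scoring.** Begin with overnight spots at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Establish that the wild-type domain is strongly positive relative to empty vectors, then score mutants beside it. Immunoblot the negatives to exclude degradation. A stable domain that loses signal is a candidate interaction mutant, however blue its full-length counterpart remains.

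**Confirmation.** Because the method rests on qualitative assays of a single protein, verify representative pale and blue mutants in cells. In cysteine-free, full-length MreC, place one interface cysteine within about 8 Å of its counterpart. Include a more distant site as a negative control, and check that the variants keep their phenotypes. Incubate cells with 200 µM bismaleimidoethane on ice for 15 minutes, quench, and compare dimer bands against wild type. A fainter band may reflect either separation or a conformational change.

**Scope.** Weak self-interaction can accompany activation or inactivation, so function needs its own assay. Do not extend the method to proteins that associate through their anchors or require periplasmic disulfides or cofactors to fold. Whenever the wild-type domain gives no signal, turn to full-length crosslinking.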